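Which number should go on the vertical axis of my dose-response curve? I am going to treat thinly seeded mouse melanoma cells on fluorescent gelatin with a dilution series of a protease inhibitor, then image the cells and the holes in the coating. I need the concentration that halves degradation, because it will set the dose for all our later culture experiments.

Plot more than one curve. In one mouse melanoma line, losing a protease cuts holes away from cells far more than holes beneath each degrading cell. Your inhibitor might do likewise, so an under-cell or pooled curve could mislead you.

With seeding and timing matched, plot the percentage of cells degrading, underlying holes per degrading cell, and outside holes divided by cell-free area. Include a coverslip without cells. If untreated cultures have outside holes above that blank, fit the compartments separately and choose the dose for the one your later experiments concern. Otherwise, use the under-cell curves.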